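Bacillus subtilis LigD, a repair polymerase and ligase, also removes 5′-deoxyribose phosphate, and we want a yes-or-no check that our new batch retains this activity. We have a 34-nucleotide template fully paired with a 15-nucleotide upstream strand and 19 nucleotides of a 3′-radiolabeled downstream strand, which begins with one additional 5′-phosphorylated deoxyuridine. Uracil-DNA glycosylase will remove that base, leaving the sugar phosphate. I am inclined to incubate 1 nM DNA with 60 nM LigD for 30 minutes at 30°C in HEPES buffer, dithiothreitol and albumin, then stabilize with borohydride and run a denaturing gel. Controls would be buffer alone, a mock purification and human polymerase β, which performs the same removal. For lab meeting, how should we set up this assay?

Fifteen plus nineteen is thirty-four, so the two strands cover the template without a gap, and the sugar phosphate hangs off a nick. What happens when LigD removes it? The labeled strand becomes a slightly faster 19-mer with a 5′ phosphate directly beside the upstream 3′ hydroxyl. That is a ligase substrate, and LigD is a ligase. The expected product could therefore disappear into a 34-mer.

Would omitting ATP and magnesium prevent that? Ligases often purify already adenylated, and each such molecule can seal one nick without ATP. With 60 nM enzyme and 1 nM DNA, under 2% would need to be charged to seal everything. Sealing still requires divalent metal, but nothing listed is a strong magnesium chelator. Even 0.1 micromolar metal carried in with protein or reagents would exceed the enzyme concentration, and thirty minutes allows slow catalysis. Polymerase β cannot ligate, so it could show a clean 19-mer while active LigD shows little. The lyase works through a Schiff base and needs no metal, so chelation should separate the activities.

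Could spontaneous loss give a false positive? The sugar phosphate is labile, but its lifetime near neutral pH is generally hours, against a half-hour incubation. Buffer alone measures that background, and borohydride prevents further loss during electrophoresis. Polymerase β also shows whether the gel resolves the small shift.

What about a contaminating lyase? At sixtyfold enzyme excess, a 1% contaminant approaches the substrate concentration, so it could matter, but the mock purification addresses that reasonably well. Enzyme excess is otherwise appropriate for a yes-or-no check.

At lab meeting, I would propose your setup with about 1 mM EDTA in every reaction, including controls, and no added divalent metal or ATP. Score the 19-mer above the buffer and mock backgrounds. I am unsure how much sealing would occur without EDTA, but confident that it is a plausible way to misread a good batch and is cheaply prevented.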